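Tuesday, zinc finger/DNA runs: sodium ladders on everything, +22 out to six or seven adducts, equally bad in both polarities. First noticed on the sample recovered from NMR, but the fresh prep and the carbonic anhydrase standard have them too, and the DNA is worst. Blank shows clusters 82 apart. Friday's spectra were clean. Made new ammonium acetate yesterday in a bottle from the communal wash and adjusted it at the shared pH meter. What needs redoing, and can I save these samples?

Remake the ammonium acetate, and yes, the samples should be recoverable. Clusters 82 apart are sodium acetate, and finding them in the blank points to yesterday's buffer rather than the NMR sample. The likeliest sources are detergent residue in the bottle and the pH adjustment, through carryover or use of NaOH. DNA looks worst because its phosphates collect sodium.

Make the replacement from high-purity ammonium acetate and fresh ultrapure water in new, rinsed polypropylene. It should be near pH 6.8 without adjustment. If you need to change that, use clean ammonia or acetic acid and measure aliquots that you then discard, keeping the electrode out of the stock. Replace any other solutions made from Monday's batch.

Before committing samples, spray the new blank from a fresh emitter, followed by freshly prepared carbonic anhydrase. If the clusters persist, try LC-MS water and unopened ammonium acetate, then clean the inlet and any shared lines. Any of Friday's buffer you have left makes an ideal control.

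Once the standard is clean, pass the protein through two successive desalting spin columns equilibrated in the new buffer, or do five or six rounds of tenfold dilution and concentration in a rinsed 3 kDa filter, provided your construct is large enough to be retained. Wash the DNA with 0.5 to 1 M ammonium acetate to displace sodium, then return to your working concentration. Stubborn DNA can be precipitated from 2.5 M ammonium acetate with three volumes of ethanol and reannealed. Exchange premixed complexes at around 150 to 200 mM, and give the NMR sample extra rounds if it started in sodium salts.

Keep the zinc finger near neutral pH and avoid EDTA or acidic C18 cleanup, which would strip the zinc. Check its mass afterwards for full metal occupancy. Repeat Tuesday's runs, especially anything quantitative, since three sodium adducts add 66 Da and are easily confused with one bound zinc at about 63.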